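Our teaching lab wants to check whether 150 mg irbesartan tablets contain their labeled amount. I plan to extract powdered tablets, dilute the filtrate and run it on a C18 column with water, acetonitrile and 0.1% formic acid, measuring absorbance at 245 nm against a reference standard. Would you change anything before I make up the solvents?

Your mobile phase can stay. The additive becomes a concern when sartans are detected by electrospray: on at least one Agilent 6495 with Jet Stream, replacing 0.1% formic acid with 1 mM ammonium fluoride raises most of their [M+H]+ signals about tenfold. You are measuring ultraviolet absorbance, which involves no electrospray, so that gain does not apply. Prepare the standard and samples in the same diluent, check peak shape and repeatability, and calculate content from their area ratio and dilutions. Go ahead and make up the formic acid solvents.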